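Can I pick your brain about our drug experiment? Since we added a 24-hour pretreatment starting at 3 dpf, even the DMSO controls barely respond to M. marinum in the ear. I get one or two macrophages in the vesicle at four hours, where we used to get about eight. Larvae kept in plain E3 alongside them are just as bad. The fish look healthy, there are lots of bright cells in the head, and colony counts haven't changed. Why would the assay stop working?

Age is the likeliest cause, because the pretreatment means you now inject at 4 dpf, when macrophages enter the vesicle less readily and gather around it. Your count probably misses them, so check your images for cells just outside. The E3 controls rule out DMSO.

Start pretreatment at 2 dpf, dechorionating if needed, and inject at 3 dpf. Confirm first by injecting 3 and 4 dpf larvae side by side with one suspension, about 20 each plus PBS controls. Score inside and around the vesicle at four hours, and at eight to catch any delayed response.

If inside counts recover at 3 dpf, keep the earlier schedule, checking that the drug doesn't delay development. If it does, try a two-hour pretreatment at 3 dpf. To stay at 4 dpf, count the vesicle plus a fixed band, ending where macrophage density in infected controls falls to PBS levels. If both ages fail in both regions, check that the inoculum stays in the ear and grow a fresh culture.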